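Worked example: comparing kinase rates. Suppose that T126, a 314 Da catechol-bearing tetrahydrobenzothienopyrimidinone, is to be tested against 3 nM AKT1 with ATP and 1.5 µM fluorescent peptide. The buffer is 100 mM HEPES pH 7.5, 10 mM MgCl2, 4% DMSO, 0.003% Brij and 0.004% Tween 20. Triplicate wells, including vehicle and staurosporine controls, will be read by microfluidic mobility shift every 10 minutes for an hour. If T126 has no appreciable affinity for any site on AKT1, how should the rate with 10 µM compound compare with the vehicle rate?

I start by asking what the compound wells contain that the vehicle wells lack. With DMSO matched at 4%, solvent effects cancel, as do ordinary enzyme decay and adsorption to plastic. Anything caused by T126 or its breakdown products would not cancel, and staurosporine would not reveal it.

Could this fairly flat, hydrophobic molecule form colloids that sequester the kinase? With only 3 nM enzyme, a little aggregate could suffice. However, the compound is at a modest 10 µM, and the buffer contains 0.007% total nonionic detergent, close to the 0.01% commonly used to suppress this artefact. Substantial inhibition would require aggregates that survive both detergents and the DMSO, which seems unlikely.

I take catechol oxidation more seriously, because a quinone can modify cysteines without much binding affinity, and no reductant is listed. Even 1% conversion would give 100 nM quinone, well above the enzyme concentration. It would still have to form promptly and reach a cysteine that matters for activity. With fresh compound, clean buffer and no added oxidant, oxidation at pH 7.5 should be fairly slow, so I would not predict a large loss. Accumulating damage would show as progress curves that flatten relative to vehicle.

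I therefore expect the rate with 10 µM T126 to be essentially the vehicle rate, a ratio near 1, while staurosporine strongly inhibits. I would compare early, linear slopes. If the T126 curve alone flattened, I would repeat with fresh stock and glutathione before interpreting it as binding.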